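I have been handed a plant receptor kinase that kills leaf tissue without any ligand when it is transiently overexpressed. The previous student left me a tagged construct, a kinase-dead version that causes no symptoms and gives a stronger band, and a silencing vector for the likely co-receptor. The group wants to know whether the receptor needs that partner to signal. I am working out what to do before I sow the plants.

My first instinct is to silence the partner, express the receptor and score cell death. Since the dead kinase accumulates well, I might even expect extra receptor in silenced leaves. But removing a partner differs from stopping catalysis, because partners can support accumulation independently of signalling. SOBIR1 becomes more abundant when its kinase is inactivated, yet less abundant when BAK1/SERK3 is silenced. A healthy leaf could simply be short of receptor, so I need a fuller plan.

1. I will compare receptor abundance in silenced and control plants before collapse, about 40 hours after infiltration with P19. Crude extracts may show nothing, so I will immunoprecipitate from equal total protein. If abundance falls, the knockdown is confounded. If it holds or rises, this worry disappears.
2. In unsilenced plants, I will co-express the receptor with a neutral control, wild-type partner or a dominant-negative variant that competes with the native protein. For BAK1, I would use untagged D416N, which is kinase-dead, and C408Y, which impairs immunity but keeps most kinase activity. I will start at OD600 0.5 per construct and 1 for P19.
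3. I will immunoprecipitate the receptor and stain the gel with Pro-Q Diamond, then Sypro Ruby. Dividing its Pro-Q intensity by its Sypro intensity gives phosphorylation per unit of receptor. The neutral control sets 100%, and kinase-dead receptor shows the background.
4. I will confirm comparable receptor levels, adjusting the inoculum if necessary. Only then do less death and a lower ratio than with wild-type partner support a signalling role.
5. I will try the variants on a ligand-triggered response, such as Cf-4 with Avr4, to see whether the requirement extends beyond autoactivity.

None of this proves direct transphosphorylation. Nor would a weaker band prove destabilisation, since stunted plants may express transgenes poorly. Before claiming that, I would check receptor transcripts and an unrelated membrane protein.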